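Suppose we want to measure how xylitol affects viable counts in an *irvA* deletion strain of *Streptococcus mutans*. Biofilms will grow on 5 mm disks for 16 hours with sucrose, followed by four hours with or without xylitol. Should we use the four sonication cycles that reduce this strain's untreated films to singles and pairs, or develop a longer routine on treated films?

The comparison relies on equal separation in two differently treated samples. Where one retains clusters, each cluster is scored as an individual and the number reads low. Microscopists meet this when several silica nanoparticles merge into a single spot.

To exaggerate killing here, xylitol would have to make the cells harder to separate. In wild-type biofilms it can, within four hours, apparently by inducing a surface lectin that attaches cells to the matrix. That is why wild-type dispersal must be calibrated on the most resistant treatment.

However, this response to xylitol requires *irvA*, which our strain lacks. Such mutants disperse normally after exposure, so a longer routine has no added cohesion to overcome. Give both groups the established four cycles, dilute, plate and compare the counts as usual.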